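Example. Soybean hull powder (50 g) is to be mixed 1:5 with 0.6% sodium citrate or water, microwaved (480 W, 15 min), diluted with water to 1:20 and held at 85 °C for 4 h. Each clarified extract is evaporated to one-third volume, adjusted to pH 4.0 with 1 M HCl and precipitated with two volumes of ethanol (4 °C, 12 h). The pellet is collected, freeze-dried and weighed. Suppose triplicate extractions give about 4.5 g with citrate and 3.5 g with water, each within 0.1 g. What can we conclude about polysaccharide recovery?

The pellets correspond to crude yields of 9% and 7%, and the 1.0 g gap is well beyond the scatter. Citrate could produce a real gain by chelating the calcium that holds pectin in the cell wall. The balance, however, weighs everything that precipitates or dries down with the pellet.

The first concern is the extractant itself. The 250 mL of 0.6% solution supplies 1.5 g of sodium citrate to one treatment only, and there is no washing or dialysis. Roughly two-thirds of that would have to carry through to explain the whole gap, but only a third to explain half. Trapped liquid contributes little: 50–100 mL retained from about a litre would hold roughly 0.1–0.15 g, including the sodium chloride formed on acidification. Coprecipitation is harder to bound. Citrate salts are poorly soluble in cold ethanol-rich mixtures, and pectin also retains counterions. Dilution and the conversion to acid citrate at pH 4 favour staying in solution, so complete carryover is unlikely, but a few tenths of a gram in total is plausible.

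The second concern is protein. The hulls contain roughly 5 g, citrate may change how much dissolves, and pH 4 followed by ethanol precipitates soy protein efficiently. Extracting an extra 5% of it would add about 0.25 g. Both contributions would be reproducible, so close triplicates cannot reveal them.

The supported conclusion is that citrate gives about 29% more crude precipitate. Some extra pectin is likely, but the polysaccharide gain is probably smaller than 1.0 g and cannot be established from these weights. Both products should be redissolved, dialysed, dried and reweighed, then assayed for neutral sugars, uronic acids, protein and ash. Adding the same citrate dose to a finished water extract before concentration would show how much mass it contributes without extracting anything.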